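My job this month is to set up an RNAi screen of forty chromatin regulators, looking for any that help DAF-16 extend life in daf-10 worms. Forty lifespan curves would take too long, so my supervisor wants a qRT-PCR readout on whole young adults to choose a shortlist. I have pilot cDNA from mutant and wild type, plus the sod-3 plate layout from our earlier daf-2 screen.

I should base the screen on DAF-16-repressed genes and look for knockdowns that relieve their repression. Young daf-10 adults do not induce sod-3 or mtl-1 in whole-worm RNA, so the old layout would leave me no signal to suppress.

First I will test dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5, with sodh-1 as a tentative induced marker. Using three biological replicates and several reference genes, I will average −ΔΔCt separately for each direction. I expect the repressed set to drop about two- to fourfold. The evidence is narrow and these genes respond to bacteria, so I must confirm that with our allele on the RNAi feeding strain.

Next I will measure the daf-10 effect in daf-16 null and daf-12 null backgrounds, each against its single null, because DAF-12 also contributes. A marker reports DAF-16 only if its change shrinks without daf-16, with a significant two-way ANOVA interaction on ΔCt.

Then I can screen both mutant and wild type, shortlisting clones that narrow the gap between them. Lifespan assays will decide which hits matter.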